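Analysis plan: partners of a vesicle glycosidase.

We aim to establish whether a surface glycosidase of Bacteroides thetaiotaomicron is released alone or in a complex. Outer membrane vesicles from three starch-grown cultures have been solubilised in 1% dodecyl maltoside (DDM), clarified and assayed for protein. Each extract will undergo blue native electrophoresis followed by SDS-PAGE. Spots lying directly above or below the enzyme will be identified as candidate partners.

A finding of "no partners" from directly loaded extract could be false, because smearing, possibly from dissolved lipid that clarification leaves behind, obscures spot alignment. Before adding dye, we will therefore dilute each extract tenfold in cold native buffer containing 0.5% DDM and restore its starting volume on a 100 kDa regenerated cellulose ultrafilter. This cutoff holds complexes without greatly concentrating detergent. Since evidence for the benefit is limited, equal amounts of untreated protein will run alongside. Partners will be scored only where spots are compact.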